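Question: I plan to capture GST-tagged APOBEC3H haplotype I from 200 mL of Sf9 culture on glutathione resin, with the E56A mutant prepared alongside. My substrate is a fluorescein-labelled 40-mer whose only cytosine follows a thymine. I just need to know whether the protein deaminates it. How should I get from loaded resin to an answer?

Best answer: Contaminating host deaminases are the usual fear, but your catalytic mutant would expose those. Think instead about whether the enzyme must change surroundings before you measure it. Any such move can cost a fragile protein its activity, and the assay cannot tell that loss from never having had any. For you the move would be elution, and the error a false negative.

This fusion can be clearly active on resin and undetectable once released. The evidence is thin and the cause unknown, but an inactive eluate would not show an inactive enzyme, so assay the freshly washed beads.

On the day of capture, make a 50% slurry in reaction buffer and immediately mix 18 µL with 2 µL of 1 µM oligonucleotide. Keep it suspended for two hours at 37°C. Pellet, treat the supernatant with uracil DNA glycosylase and then alkali, and look on a denaturing gel for product that is absent with E56A.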